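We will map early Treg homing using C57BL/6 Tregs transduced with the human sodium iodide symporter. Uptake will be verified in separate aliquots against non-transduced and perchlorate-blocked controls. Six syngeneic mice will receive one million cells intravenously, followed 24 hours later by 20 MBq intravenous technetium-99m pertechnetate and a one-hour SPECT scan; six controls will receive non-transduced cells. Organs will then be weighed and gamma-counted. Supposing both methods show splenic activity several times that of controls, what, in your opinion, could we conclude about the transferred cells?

The camera and the counter both respond to technetium, wherever it sits, so their agreement confirms the location of the tracer without identifying what holds it. The link to your cells comes from the symporter, which concentrates pertechnetate using the sodium gradient of a living cell. Dead cells and debris cleared by splenic macrophages would not sustain that uptake, and because the tracer is given a day after transfer, there is no preloaded label for dying cells to pass on.

What else could light up the spleen? The stomach expresses the symporter naturally and lies close enough to spill signal into a splenic region on SPECT. However, that would affect both groups and would disappear when the excised spleen is counted. The spleen also contains blood carrying free pertechnetate, but the controls capture this background. To explain your result, transduced cells would have to raise splenic blood content or nonspecific retention severalfold, which is implausible a day after a million syngeneic cells, and the organ weights would reveal any substantial enlargement.

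If no living reporter cells had reached the spleen, you would expect bright thyroid, stomach, salivary glands and bladder in both groups, with similarly low splenic activity. A severalfold excess is quite different from that, and your perchlorate-blocked aliquots independently test that uptake by these cells depends on the symporter.

I would therefore conclude that viable transferred cells expressing functional symporter are present in the spleen about 24 hours after infusion, as expected for intravenously delivered Tregs. The ratio alone does not give their number or demonstrate suppressive function, and small populations elsewhere, such as in lymph nodes, could be below detection. The splenic localisation itself would be well supported.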